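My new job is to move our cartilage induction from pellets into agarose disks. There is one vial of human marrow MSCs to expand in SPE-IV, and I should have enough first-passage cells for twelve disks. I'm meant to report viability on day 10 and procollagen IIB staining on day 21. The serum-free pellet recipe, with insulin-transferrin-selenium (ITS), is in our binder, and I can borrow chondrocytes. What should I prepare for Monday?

Survival in pellets doesn't carry over to agarose for these cells. The binder's medium differentiates SPE-IV-expanded marrow MSCs in aggregates but won't keep them alive in my disks. Borrowed chondrocytes could mislead me, because they seem to manage in it.

So the essential change is 5% SPE-IV, beginning at embedding. With that, viability is good on day 10 and the cells can still differentiate.

I'll mix it into high-glucose DMEM along with 1% ITS, 1% penicillin/streptomycin, 1 mM sodium pyruvate, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. Twelve 100 µL disks of 2% low-melting agarose at 9 million cells/mL will take 10.8 million cells. Feeds are daily for three days, then every two to four days through day 21.

I can't assume that day 10 viability lasts to the end, so I'll reserve whole disks for live/dead staining on both dates. Before Monday, I'm setting aside enough SPE-IV for all three weeks.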